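Can a solvent treat an infection? I have been reading that it can. Mice often receive insoluble anti-infectives in DMSO and polyethylene glycol, which themselves curb bacteria and inflammation. The solvent-only animals are partly treated, so the drug looks less useful beside them. My note in the margin says that a control which does some of the treatment's work shrinks the difference.

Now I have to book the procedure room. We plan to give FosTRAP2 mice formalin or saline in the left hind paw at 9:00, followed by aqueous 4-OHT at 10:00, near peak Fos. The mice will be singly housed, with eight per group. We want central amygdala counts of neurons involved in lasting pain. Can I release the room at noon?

My only baseline is itself a procedure, and whatever it provokes will be subtracted from the effect. Saline is my solvent group, because handling and puncture activate the central amygdala. The CreER they induce lingers, so early 4-OHT can mark those cells permanently. I would underestimate formalin's effect and have no way to pick out the contaminants.

The drug researchers can change solvents, whereas I can't give up the needle. I can, however, outwait it. Saline labeling is still raised with a two-hour delay but is near baseline at five, while formalin labeling persists. One hour is presumably contaminated too.

So I'll keep the room for the afternoon and give 4-OHT, 50 mg/kg intraperitoneally, at 14:00. Since the timing evidence is preliminary, I'll first book a pilot of both injections at two and five hours, plus mice given only 4-OHT, and take the delay with the cleanest contrast.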